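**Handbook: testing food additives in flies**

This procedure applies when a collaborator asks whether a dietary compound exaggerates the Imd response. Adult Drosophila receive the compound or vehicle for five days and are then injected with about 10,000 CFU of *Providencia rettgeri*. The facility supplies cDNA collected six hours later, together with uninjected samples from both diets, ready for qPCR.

1. Measure *Attacin D* first. After this challenge, Diptericins can miss even genetic loss of an Imd inhibitor.
2. Calculate 2^(−ΔΔCt) using a stable reference gene and infected vehicle controls, because the question concerns excess induction.
3. Include *pirk* mutants and confirm that they exceed infected wild type, since results differ among laboratories.
4. For any new stimulus, choose transcripts whose induction requires *Relish* but survives *spätzle* loss. Toll's contribution varies with the challenge and can hide loss of a repressor of Relish-only transcription.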